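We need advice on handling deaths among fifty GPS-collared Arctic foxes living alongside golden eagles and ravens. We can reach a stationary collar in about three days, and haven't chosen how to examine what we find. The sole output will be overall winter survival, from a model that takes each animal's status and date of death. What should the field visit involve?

A three-day wait lets scavengers alter the evidence, which matters whenever the answer depends on the parts they remove. In work on causes of death, eaten talon wounds lead to missed eagle kills. Investigators therefore look in the mouth for feathers, probably acquired by biting back, and skin the neck and shoulders, since neither an intact skull nor severed ribs rules out an eagle.

Your model, though, never asks what killed the fox. The birds may well erase the wounds, but a stripped fox still counts as one death.

An ordinary recovery visit will do. Confirm that there are remains, match them to the collar or tags, and date the death from the end of normal movement. Treat a collar without remains as an uncertain fate. You need no search for feathers or punctures.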